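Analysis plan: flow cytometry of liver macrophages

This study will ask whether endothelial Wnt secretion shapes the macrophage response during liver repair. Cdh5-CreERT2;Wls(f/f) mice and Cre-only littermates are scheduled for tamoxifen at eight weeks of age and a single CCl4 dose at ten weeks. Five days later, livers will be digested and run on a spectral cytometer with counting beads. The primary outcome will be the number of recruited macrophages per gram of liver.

Move tamoxifen to after the CCl4 dose, and verify comparable injury before comparing cell counts. On the drafted schedule, the mutants would be protected from visible damage, notwithstanding their residual Cyp2e1-positive hepatocytes. A cytometer cannot tell whether macrophages are scarce through faulty recruitment or for lack of a lesion to attract them.

Animals will therefore reach ten weeks untreated. Each genotype will be randomized to corn oil or to intraperitoneal CCl4 (1 μL/g, diluted fourfold in corn oil). All four groups will then start three consecutive daily intraperitoneal injections of tamoxifen at 250 mg/kg.

Serum ALT/AST will be measured on day 2, when similar rises are expected in the two CCl4 groups. On day 5, one lobe will be reserved for F4/80 staining to locate the infiltrate, and the rest will be weighed and digested.

Log macrophage counts will be modeled on genotype, treatment and their interaction. If day 2 injury is unequal, the interaction will be reported as potentially reflecting both damage and response. With injury matched, it will be reported as the effect of endothelial Wls loss on the macrophage response.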